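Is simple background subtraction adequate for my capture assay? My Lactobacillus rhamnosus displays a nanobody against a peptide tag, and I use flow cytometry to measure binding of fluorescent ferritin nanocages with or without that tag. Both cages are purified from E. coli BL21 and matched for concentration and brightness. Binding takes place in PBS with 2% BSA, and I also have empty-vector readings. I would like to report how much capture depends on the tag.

Yes, subtract the untagged signal from the tagged signal, and check that the difference is near zero on empty-vector cells.

That calculation can mislead with enveloped particles from mammalian cells. Their Env-deleted controls can bind lactobacilli disproportionately, probably because producer-cell glycoproteins engage bacterial lectins, and 50 mM methyl-α-D-mannopyranoside helps suppress this. Your cages are made in BL21, so they have neither an envelope nor attached glycans. The sugar would have no such interaction to block. Keep your present buffer and report the four readings with the difference.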